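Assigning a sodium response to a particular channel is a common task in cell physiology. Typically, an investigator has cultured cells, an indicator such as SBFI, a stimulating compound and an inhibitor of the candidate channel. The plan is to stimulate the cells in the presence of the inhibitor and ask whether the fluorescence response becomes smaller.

This reasoning requires an inhibitor that leaves unstimulated cells looking the same, and some do not. At 500 μM, the TRPM5 inhibitor TPPO elevates the SBFI signal of HGT-1 cells about as much as caffeine. The pair gives about twice caffeine's response, even though most of that response requires TRPM5. If TPPO is acting on additional channels, their contribution could be covering up the intended block.

Whether a different preparation is affected is a matter for controls. Within one experiment, include matched solvent, stimulus, inhibitor, and inhibitor with stimulus. Cover the intended concentration and two below it, and add inhibitor wells lacking dye to reveal spectral overlap. Select a concentration that should inhibit the channel without altering baseline or background. Then subtract the inhibitor reading from the combination, subtract solvent from stimulus, and compare the two differences.

When such a concentration exists, begin with it and treat the outcome as supporting evidence. When it does not, set the inhibitor aside and test the channel by confirmed knockdown or an independent readout.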